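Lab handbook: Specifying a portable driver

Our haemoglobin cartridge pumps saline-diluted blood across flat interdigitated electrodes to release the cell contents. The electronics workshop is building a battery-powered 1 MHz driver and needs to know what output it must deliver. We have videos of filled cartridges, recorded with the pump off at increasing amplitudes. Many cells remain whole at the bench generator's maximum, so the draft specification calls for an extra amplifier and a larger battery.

Sizing from those videos risks an oversized driver that overheats samples. Negative dielectrophoresis shelters motionless cells at weak-field electrode centres, whereas flow carries them across the destructive edges.

1. Pump continuously at the intended speed, because this determines exposure.
2. Apply maximum voltage and wait several transit times for stragglers. Require cells entering, none leaving and none accumulating.
3. Reduce by about 1 V per short run until survivors appear. Reject runs nearing 50 °C, since heat also lyses.
4. Repeat across operating speeds, and specify from the fastest speed's threshold, which is highest.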